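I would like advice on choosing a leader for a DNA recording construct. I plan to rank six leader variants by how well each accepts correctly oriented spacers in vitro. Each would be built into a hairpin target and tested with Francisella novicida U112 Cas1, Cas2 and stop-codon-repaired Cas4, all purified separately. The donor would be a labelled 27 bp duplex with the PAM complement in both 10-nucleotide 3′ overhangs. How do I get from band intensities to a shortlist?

Your ranking depends on first making a donor that can be integrated. If you combine the three proteins at the outset, Cas1 will prevent Cas4 from trimming it, and even a good leader will show no detectable product. Letting Cas4 act by itself restores integration, so build the screen around that.

First, prepare a buffer of 20 mM HEPES at pH 7.5, 25 mM KCl, 10 mM MgCl₂, 1 mM DTT, 10% DMSO and 0.01% Tween 20. Incubate one batch of donor, at about 10 nM, with 5 µM Cas4 for 30 minutes at 18 °C.

Second, divide the batch promptly so that every leader receives equally treated DNA. Include the natural leader as a reference. Bring each tube to 1 µM Cas1, 10 µM Cas2 and 150 nM of its hairpin, and incubate for 30 minutes at 30 °C.

Third, quench with EDTA and proteinase K and run denaturing PAGE. Express each product's intensity relative to the reference from that batch, and repeat with fresh batches.

Fourth, examine the controls before ranking anything. A pre-trimmed donor, spared the Cas4 treatment that would degrade it, confirms integrase activity. Catalytically dead Cas4 checks that a contaminant is not doing the trimming. If all the products are faint, look for donor loss, since free Cas4 also degrades it. Should you find loss, try reducing the Cas4 exposure, and apply the same change to every variant.

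Fifth, sequence the junctions from each promising leader. This matters because you are asking about orientation, and a strong band could consist of imprecisely shortened donors inserted either way round. Use the reads to establish where insertion occurred, whether the PAM was removed and which way the spacer faces.

Shortlist the leaders that combine good yield in the two-stage reaction with correctly oriented junctions, and take those forward into your construct.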